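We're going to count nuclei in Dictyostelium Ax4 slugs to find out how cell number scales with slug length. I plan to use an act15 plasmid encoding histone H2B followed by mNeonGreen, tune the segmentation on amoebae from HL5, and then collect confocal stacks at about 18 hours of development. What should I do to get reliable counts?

First establish that the nuclei are still labeled at 18 hours. In Ax4, plasmid-expressed mNeonGreen placed after its partner can look excellent during growth and then disappear from most slug cells. Your software could find a few well-defined nuclei and return a severe undercount. Not every lab sees the same loss, so test your own fusion before rebuilding it.

1. Image growing amoebae and about ten whole slugs with 488 nm excitation and a 525/50 filter, leaving the settings unchanged.
2. Subtract the background of untransformed cells at each stage.
3. Look along the entire slug. A handful of correctly labeled nuclei is not a pass.
4. If nuclear signal persists throughout, keep the plasmid.
5. If it fades, put H2B-Achilles in the same vector. Also try mNeonGreen-H2B if the histone tolerates it, though reversal is unproven for this partner. Should every version fade, examine the promoter, plasmid, histone partner and optics.

Choose a version that stays bright and nuclear, then tune the segmentation on its slug images and start counting.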